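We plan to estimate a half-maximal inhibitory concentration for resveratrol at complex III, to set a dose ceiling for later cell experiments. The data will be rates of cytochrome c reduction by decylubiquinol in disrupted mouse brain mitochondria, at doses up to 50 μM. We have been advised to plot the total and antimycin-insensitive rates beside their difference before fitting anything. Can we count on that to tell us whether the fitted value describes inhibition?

You can count on it to show which rate moved, but it cannot settle inhibition when the background rises as the difference shrinks.

Let E be the enzyme's rate, and let u and b be the background rates without and with antimycin. With the enzyme fully blocked, the measurements are:

T = E + u

B = b

Their difference is therefore:

S = T − B = E − (b − u)

Equal backgrounds cancel. If a compound raises b more than u, S falls even with E constant. Yet E could also fall while u rises to compensate, giving identical readings. Two measurements cannot fix three unknowns.

Expect this ambiguity at 50 μM resveratrol, which lowers S, apparently by raising B without lowering T.

Make the plots in the same absolute units, and calculate ΔS = ΔT − ΔB against each preparation's vehicle, with confidence intervals across preparations. If T falls through the half-maximal point with B steady, fit S. If B rises as S falls, report that pattern and get independent evidence before basing your ceiling on an inhibitory concentration.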